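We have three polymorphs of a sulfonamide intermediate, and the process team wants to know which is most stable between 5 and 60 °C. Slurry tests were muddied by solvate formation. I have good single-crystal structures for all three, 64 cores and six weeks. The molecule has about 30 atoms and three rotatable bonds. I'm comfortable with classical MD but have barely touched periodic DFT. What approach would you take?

I would use dispersion-corrected periodic DFT with vibrational free energies, anchored by a few experiments. Polymorphs often differ by less than 2 kJ/mol, and general force fields are too unreliable for that, especially with sulfonamide torsions.

- In week one, learn Quantum ESPRESSO or CP2K, both free, on your smallest cell. Normalize bond lengths to hydrogen, resolve any disorder, and converge the cutoff and k-points to about 0.2 kJ/mol per molecule in relative energy.
- In week two, relax atoms and cells tightly with PBE-D3(BJ). Volumes should land within a few percent of experiment.
- In weeks three and four, calculate phonons with Phonopy, using supercells at least 10 to 12 Å across, and obtain free energies per molecule from 278 to 333 K. Time one displacement first, as this step dominates the cost. Imaginary modes usually mean loose optimization or too small a supercell.
- In week five, check the ranking with a second dispersion model and correct the conformational energies using a hybrid functional or better on isolated molecules, since PBE can misrank conformers. Keep week six spare.

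If phonons prove too expensive, use DFTB3 with dispersion for the vibrational term. Your MD is best used to check for disorder or large-amplitude motion, after fitting the three torsions.

Meanwhile, ask for DSC on each pure form. If the higher-melting form has the lower heat of fusion, the pair is probably enantiotropic, and the melting data give an estimated transition temperature. Otherwise, it is probably monotropic.

I would also repeat the competitive slurries at 5 and 60 °C after screening for a solvent that forms no solvate, checking the wet solids by powder diffraction. The stability order of unsolvated forms is independent of solvent, so you needn't use the process one.

Treat calculated gaps below about 2 kJ/mol as unresolved and let those experiments decide. An error of just 1 kJ/mol can move a predicted transition by more than your whole temperature range.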